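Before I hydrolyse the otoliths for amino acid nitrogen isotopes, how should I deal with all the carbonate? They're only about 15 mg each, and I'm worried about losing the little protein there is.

Dissolve the carbonate in the hydrolysis vial itself, because a separate decalcification and rinse loses soluble protein.

1. Sonicate the otoliths in ultrapure water, then dry and weigh them.
2. Add cold 6 M HCl dropwise until fizzing stops. Each 15 mg consumes about 50 µL.
3. Add another 0.5 mL, flush with nitrogen, seal and heat at 110 °C for 20 hours.
4. Dry, redissolve in dilute acid and remove calcium by cation exchange, since it hinders derivatization. Use ample resin (each otolith contributes 0.3 meq), elute with 2 M ammonia and dry thoroughly.

Trial this on spare otoliths, a blank and standards mixed with carbonate. Each otolith may hold only a few micrograms of nitrogen, so ask your facility's minimum for phenylalanine and expect to pool.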